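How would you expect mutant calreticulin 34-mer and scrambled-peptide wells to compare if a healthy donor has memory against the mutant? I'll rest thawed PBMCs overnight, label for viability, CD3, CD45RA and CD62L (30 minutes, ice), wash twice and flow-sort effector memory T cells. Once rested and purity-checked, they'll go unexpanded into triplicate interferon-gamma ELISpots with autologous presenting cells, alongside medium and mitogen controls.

Your comparison depends on the two sets of wells differing only in peptide sequence, so I would first consider the CD3 antibody. It binds the receptor complex that you later need, and could stimulate cells or dampen their responsiveness. Both sets share it, but that only cancels additive background, whereas lost sensitivity would specifically shrink the mutant response. To erase the difference, though, it would have to silence most responders or swamp the wells. Brief staining on ice, washing and resting make either unlikely, and your medium wells would reveal substantial activation.

The scramble is also an imperfect match. It preserves composition and net charge, but can contain accidental epitopes of its own. These would have to recruit about as many cells as the real epitope, which is unlikely in a donor with genuine memory, and would show as scrambled counts above medium.

You should see more spots with the mutant 34-mer, with scrambled wells near medium and mitogen wells strongly positive. Effector memory cells make interferon-gamma without expansion, and your presenting cells can process the long peptide, probably favouring CD4 responses. The excess may be modest because unexpanded responders are rare, so very infrequent memory could fall below detection.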